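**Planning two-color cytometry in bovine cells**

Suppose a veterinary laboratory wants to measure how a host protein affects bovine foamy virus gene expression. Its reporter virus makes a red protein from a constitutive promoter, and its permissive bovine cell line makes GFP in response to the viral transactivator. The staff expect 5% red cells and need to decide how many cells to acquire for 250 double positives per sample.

Measure the green share of red cells in a pilot of each condition, then acquire 250/(red fraction × green share) cells. Permissiveness does not guarantee overlap, as constitutively marked foamy virus can leave roughly nine in ten marked cells indicator-negative. The pilot will show whether this bovine system behaves similarly.

A provisional share of 0.1 calls for 50,000 cells, while 0.01 under strong inhibition calls for 500,000, or more if red cells become scarcer. Inhibition can surface in different measurements depending on the marker, so report red titer together with green share.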